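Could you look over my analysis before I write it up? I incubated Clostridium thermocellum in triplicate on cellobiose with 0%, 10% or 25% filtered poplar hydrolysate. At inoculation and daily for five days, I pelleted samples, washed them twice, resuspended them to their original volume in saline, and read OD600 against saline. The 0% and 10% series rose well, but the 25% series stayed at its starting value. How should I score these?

An OD600 reading combines scattering by cells with absorption by the liquid around them. When that liquid contains poplar hydrolysate, wild-type or tolerant C. thermocellum can fade it, hiding modest growth or pushing readings below an uninoculated blank. Such readings need a blank of the culture's own supernatant or a separate biomass assay.

Your cells were washed and read in saline, so the medium's color never entered the measurement. Keep your blank, subtract each starting value, and compare the changes with replicate noise. Report growth at 0% and 10%, and none detected at 25% within five days.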